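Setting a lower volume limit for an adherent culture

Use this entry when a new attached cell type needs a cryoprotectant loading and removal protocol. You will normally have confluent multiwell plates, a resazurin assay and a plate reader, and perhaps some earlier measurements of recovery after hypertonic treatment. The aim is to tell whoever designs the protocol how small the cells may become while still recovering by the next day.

Tolerance data arise when an added solute draws water out of cells, so every reading combines shrinkage with whatever else that solution does. Choosing sugar does not remove this ambiguity. In endothelial monolayers, sucrose can cause greater losses than NaCl at the same nominal osmolality. Experience differs among laboratories, so establish the pattern for each culture.

1. Always prepare both a sucrose and an NaCl series, because one cannot reveal solute dependence. Use a common isotonic HEPES-buffered saline containing calcium and magnesium, with paired targets every 500 mOsm/kg from 500 through 4000.

2. Calculate additions by water mass. At molality m, allow m(1 + 0.095m) Osm/kg for sucrose and 1.85m to 2.0m for NaCl, increasing with strength. Assuming ideal sucrose makes the highest solution about 30% too strong.

3. Estimate stock dilutions with (V₁w₁M₁ + V₂w₂M₂)/(V₁w₁ + V₂w₂), using volume V, osmolality M, and w for density multiplied by water mass fraction. The weighting matters because syrupy stocks hold much less water per litre. Measure the mixtures too, as the formula omits nonideality.

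4. Assay every well first to account for seeding differences. Treat both series simultaneously for 15 minutes, return to isotonic buffer, culture for 24 hours, and assay again.

5. Divide each second-to-first reading ratio by that of identically washed isotonic controls. This gives yield, Y, corrected for growth and handling.

6. Fit Y = A + (1 − A)/(1 + (ΔM/B)^C), where ΔM is osmolality beyond isotonic and A, B and C are fitted constants. Keep the solutes separate, since pooling hides their difference.

7. Compare the fits. Similar curves favour shrinkage as the cause. Dissimilar ones call for osmometry and microscopy, because mismatched solutions or detachment could contribute.

8. Select an osmolality short of the more damaging curve's decline, so that both solutes support it. Record isotonic divided by selected osmolality as the minimum relative osmotically active volume.

9. Verify the finished cryoprotectant protocol on cells, and assess swelling and toxicity separately, because this assay covers neither.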